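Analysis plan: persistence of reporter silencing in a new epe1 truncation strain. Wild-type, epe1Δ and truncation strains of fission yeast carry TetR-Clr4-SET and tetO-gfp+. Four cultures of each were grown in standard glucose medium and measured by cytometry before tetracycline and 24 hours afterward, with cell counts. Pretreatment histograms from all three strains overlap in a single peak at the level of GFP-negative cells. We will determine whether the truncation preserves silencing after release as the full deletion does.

Late off fractions become ambiguous when strains enter the assay with different degrees of silencing. This can happen with git3Δ or low glucose, which lower Epe1 but also weaken the reporter's initial repression, and normalization cannot repair it. Here, the pretreatment distributions coincide at background fluorescence. The strains start comparably silenced, so we will use the standard release analysis.

We will place the off gate at the 99th percentile of the GFP-negative control and apply it to every sample. For each culture, retention will equal the off fraction at 24 hours divided by the off fraction before treatment. We will report individual values, strain means and confidence intervals, treating cultures as the replicates. We will also calculate doublings as log2 of the dilution-corrected increase in cell number, so that slower division is not credited as better maintenance.

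Retention above wild type, after accounting for doublings, will be interpreted as enhanced inheritance, with epe1Δ as the reference for complete loss of function. No presorting or additional boundary assay is needed.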